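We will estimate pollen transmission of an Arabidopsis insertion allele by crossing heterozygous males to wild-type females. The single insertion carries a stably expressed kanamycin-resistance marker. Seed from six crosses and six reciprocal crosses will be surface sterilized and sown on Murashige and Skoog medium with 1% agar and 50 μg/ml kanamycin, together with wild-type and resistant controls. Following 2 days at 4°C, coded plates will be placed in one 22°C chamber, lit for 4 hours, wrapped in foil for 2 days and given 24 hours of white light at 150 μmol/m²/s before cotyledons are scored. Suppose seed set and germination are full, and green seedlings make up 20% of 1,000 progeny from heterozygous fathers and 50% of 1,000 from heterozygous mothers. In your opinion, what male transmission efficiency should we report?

Report a male transmission efficiency of 25%, with a rough 95% confidence interval of 21–29%, against 100% through the female.

Transmission efficiency is the number of progeny inheriting the insertion divided by the number inheriting the wild-type allele. The heterozygous fathers gave 200 resistant and 800 sensitive seedlings, or 25%, while the heterozygous mothers gave 500 of each. Mutant pollen therefore sires about a quarter as many seeds as the wild-type pollen competing with it.

The selection is brief, but long enough. Dark-grown resistant seedlings green within a day of illumination, whereas kanamycin blocks plastid translation in sensitive seedlings and leaves their cotyledons yellow. If many carriers were failing to green, the reciprocal crosses would also have fallen below 50%. Full seed set and germination likewise argue against carriers being lost after fertilization.

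The result supports a strong but incomplete, male-specific transmission defect. Give the counts for each cross alongside the pooled figure, and state the formula so that readers can distinguish it from the 20% carrier frequency.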